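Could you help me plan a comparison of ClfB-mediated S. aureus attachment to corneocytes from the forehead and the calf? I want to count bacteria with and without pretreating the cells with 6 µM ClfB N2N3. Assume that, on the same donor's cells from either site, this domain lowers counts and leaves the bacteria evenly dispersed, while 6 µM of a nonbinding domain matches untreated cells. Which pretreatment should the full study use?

Most people would reach for the adhesin's own domain, and here they would be right. That choice becomes inconclusive when counts fail to fall or clumps appear. FnBPB's domain, for example, gives no detectable block of a ClfB-negative, FnBPB-expressing strain on healthy corneocytes, so one borrows a domain from an adhesin sharing its ligand.

Your domain lowers counts without clumping, and your control does nothing, so you need no substitute. Split each sample among untreated, control and blocked conditions, include an adhesin-negative strain, and count blind. Go ahead with 6 µM ClfB N2N3 at both sites.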